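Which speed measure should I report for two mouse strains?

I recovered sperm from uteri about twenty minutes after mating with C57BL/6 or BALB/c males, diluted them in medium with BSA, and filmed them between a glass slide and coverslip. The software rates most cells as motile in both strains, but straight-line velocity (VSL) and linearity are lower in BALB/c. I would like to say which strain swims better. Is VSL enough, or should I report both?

Neither is interpretable yet. Replay your videos and look for beating tails on stationary heads. Most fresh ejaculated mouse sperm can adhere to glass despite BSA, and software may still count them as motile. With half anchored throughout, mean VSL roughly halves, so your strains might differ only in adhesion. Filtering afterward may leave an atypical minority.

Record again on a surface you have tested. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, then drain and dry them. Assemble them film side inward with roughly 100 µm spacers, rehydrate with 37°C medium and drain before loading.

Agarose is not guaranteed to work, so divide one fresh ejaculate between coated and uncoated chambers. Count free, intermittently attached and continuously attached motile cells. Accept about 10% attachment or less with normal beating. Failing that, check the film for gaps or try poly-HEMA.

Then film both strains at one short, fixed delay after mating and collection. Report both measures from attachment-free tracks, alongside each male's attached fraction. If the strains differ in attachment, see whether restoring the excluded tracks alters your answer.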